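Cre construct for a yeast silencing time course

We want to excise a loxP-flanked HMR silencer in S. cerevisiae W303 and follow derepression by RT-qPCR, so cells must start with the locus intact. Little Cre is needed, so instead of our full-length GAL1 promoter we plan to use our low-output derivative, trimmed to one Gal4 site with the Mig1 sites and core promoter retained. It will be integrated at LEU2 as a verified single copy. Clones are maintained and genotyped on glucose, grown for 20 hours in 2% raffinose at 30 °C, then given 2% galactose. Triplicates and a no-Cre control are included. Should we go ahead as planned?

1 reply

Your requirement is really about how little Cre is made before galactose, because excision is permanent and inherited. A verified single copy at LEU2 removes plasmid copy-number variation, and W303 induces well on galactose, so neither worries me. Maintenance on glucose should also be reasonably safe, since you kept the Mig1 sites and glucose lowers Gal4 levels as well.

The twenty hours in raffinose are different. Glucose repression is largely lifted, Gal4 occupies the promoter, and the off state depends on Gal80 masking its activation domain. The native GAL1 promoter has four Gal4 sites, and that arrangement helps repression as well as activation, because Gal80 dimers on neighbouring Gal4 dimers can associate and stabilise one another. Trimming to one site removes that cooperation. Your derivative can therefore give less output in galactose while leaking more in raffinose. As you say, little Cre is needed, and here it would have many generations in which to act.

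Would the existing controls catch this? Genotyping on glucose examines the cells before the vulnerable step, and triplicates would all share the same leak. The no-Cre strain might reveal raised HMR transcript at time zero, but only after you had run the experiment, and it could not restore a synchronous start. Because the silent baseline is so low, even a small fraction of previously excised cells could dominate the early RT-qPCR signal and blur the kinetics.

I would switch back to the full-length GAL1 promoter, keeping the single-copy integration and the same growth scheme. Low induced output buys you little here, whereas rapid Cre production should tighten the timing of excision. I am fairly confident about the direction of the risk, though the amount of leak from your particular derivative is unknown. Since even full-length GAL1 is not perfectly silent, run qPCR for the excision junction on DNA taken at the end of the raffinose growth, and use only cultures in which the excised fraction is negligible.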